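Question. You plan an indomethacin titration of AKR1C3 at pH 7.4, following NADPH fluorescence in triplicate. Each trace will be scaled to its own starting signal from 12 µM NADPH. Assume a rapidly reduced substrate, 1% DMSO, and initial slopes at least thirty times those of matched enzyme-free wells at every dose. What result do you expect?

Model answer. The test compound is mixed with the reporter, so it could change the readout independently of the reaction. Indomethacin does dim NADPH. With a slow substrate such as etiocholanolone, blanks can outpace inhibited reactions, producing negative rates beyond the help of recalibration. Product must then be measured in stopped reactions by GC-MS.

For this to happen, background drift must rival the enzymatic slope. Here it is at most about 3% of the measured slope, and scaling to the starting signal already cancels constant dimming.

I expect an ordinary descending sigmoid against log dose. I would keep the fluorescence assay, subtract the blanks, divide by the uninhibited rate, and fit the IC50 and slope factor.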